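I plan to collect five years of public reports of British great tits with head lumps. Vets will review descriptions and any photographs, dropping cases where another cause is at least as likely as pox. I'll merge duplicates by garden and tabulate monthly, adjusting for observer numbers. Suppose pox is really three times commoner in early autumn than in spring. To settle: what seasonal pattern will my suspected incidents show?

For the monthly table to mislead despite veterinary review, merging and observer adjustment, the error would have to arise before a report is made, or survive review because it resembles pox. It would also have to vary with season strongly enough to offset a threefold difference.

The first candidate is the chance of an affected bird being seen. Adjusting for observer numbers does not adjust for how many great tits each observer sees. Feeder use rises in cold weather and falls when natural food is plentiful, while fledged young swell the population in late summer. To erase the peak, an affected bird would have to be about three times as likely to be reported in spring as in early autumn. That is unlikely, because great tits visit gardens in both seasons and their pox lesions are often large and conspicuous. Some distortion of the ratio, and extra winter sightings of lingering cases, is more plausible.

The second is misclassification. Engorged ticks also form lumps on the head and are seasonal, and some will pass review when there is no photograph. However, large pox growths are fairly distinctive and ambiguous cases are being dropped. Flattening the pattern would take a spring excess of false cases comparable to the true autumn count, which is improbable. Merging by garden also compresses several sick birds into one incident, but that should only soften the peak when reports are spread over many gardens.

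Suspected incidents should therefore show a clear, recurring early autumn peak and a spring low, probably with a tail into winter as lesions persist. The contrast should be broadly of the order of threefold, though not necessarily exactly that, since the table measures reported garden incidents and not the proportion of birds infected.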